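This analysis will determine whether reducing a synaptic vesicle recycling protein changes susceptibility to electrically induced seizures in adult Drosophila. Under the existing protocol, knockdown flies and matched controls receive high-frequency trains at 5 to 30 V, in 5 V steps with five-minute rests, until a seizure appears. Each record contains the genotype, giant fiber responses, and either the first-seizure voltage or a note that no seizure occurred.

Non-seizing flies will not automatically be assigned thresholds above 30 V. Weak trains can apparently suppress later seizures despite the rests, and unequally across genotypes, so the protocol could itself create resistance. Because the evidence is limited, we will test this directly.

Fresh flies of each genotype will be randomized to the existing ladder or to 20, 25, and 30 V only, after a pilot confirms that 20 V comfortably exceeds typical responder thresholds. Preparations that lose their giant fiber response will be recorded as technical failures.

The primary outcome will be the fraction seizing, compared between genotypes within each arm by Fisher's exact test. Schedule dependence will be estimated as the knockdown-minus-control difference with the low start minus that difference with the high start. Its standard error is approximately √Σ[p(1−p)/n], using each of the four groups' seizing fraction p and size n.

Resistance in both arms will support lower baseline susceptibility, while resistance confined to the low start will suggest stimulation history. Censored threshold models will be fitted only where each genotype's fractions demonstrably agree across arms.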